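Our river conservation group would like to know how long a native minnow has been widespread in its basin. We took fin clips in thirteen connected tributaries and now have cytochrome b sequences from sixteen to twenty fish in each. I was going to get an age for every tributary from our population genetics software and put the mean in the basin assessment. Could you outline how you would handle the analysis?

Graph the pairwise sequence differences for every tributary and for the basin together, and count the peaks beyond zero. Pooling exposes peaks missing locally, but believe only those also seen within tributaries, because population structure adds its own.

Next, superimpose Arlequin's spatial expansion curves. That model has room for one expansion peak and can pass while ignoring another. Tributaries with a shared past may therefore give young or old values of τ, whose mean dates neither event.

If one peak fits everywhere, report τ with bootstrap limits. Should two persist, simulate one versus two expansions with a spatial coalescent program, matching your sampling and timing the events from the peaks. Judge the data against the mean, 95% envelope and individual curves of 1,000 runs.

For each supported peak, multiply its position by generation time in years, then divide by twice the whole fragment's mutation rate per generation. Give ranges across tributaries and rates.

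One gene cannot establish two expansions. Formerly isolated drainages could leave similar peaks, so map the lineages and check nuclear markers.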